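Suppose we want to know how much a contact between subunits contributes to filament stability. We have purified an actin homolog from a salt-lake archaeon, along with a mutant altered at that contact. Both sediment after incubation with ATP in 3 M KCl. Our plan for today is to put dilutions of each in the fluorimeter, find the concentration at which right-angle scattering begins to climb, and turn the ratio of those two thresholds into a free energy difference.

You may get two flat lines, because a haloarchaeal actin can pellet yet scatter undetectably. A crowding agent can reveal the polymer, probably by bundling it. So first try each protein with and without 17.6% PEG 8000, alongside ADP and protein-free controls. That recipe rests on one protein, so expect to adjust it. If either needs PEG, give both series the same amount, read after three hours at 37 °C, and locate the blank-corrected breakpoints. Crowding can move these critical concentrations, so check them against PEG-free pelleting before calculating an apparent ΔΔG = RT ln(Cc,mutant/Cc,wild type).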